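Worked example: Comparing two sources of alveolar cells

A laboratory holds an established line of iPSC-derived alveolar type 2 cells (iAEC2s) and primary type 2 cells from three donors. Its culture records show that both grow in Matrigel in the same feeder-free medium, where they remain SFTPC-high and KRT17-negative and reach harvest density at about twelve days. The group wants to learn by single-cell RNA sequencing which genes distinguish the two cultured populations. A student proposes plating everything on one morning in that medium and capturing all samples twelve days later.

The student's design is sound. Identical conditions become misleading when primary cells depend on fibroblasts such as MRC5, which within a week can lower SFTPC in iAEC2s and drive a subset into a KRT17-positive transitional state. In that case, iAEC2s are kept feeder-free and plated later to allow for their faster growth.

Here, both populations keep their identity in a shared medium without fibroblasts, and they are ready at the same time. Plate them together, feed them alike, capture them on day twelve, and compare their expression profiles as proposed.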